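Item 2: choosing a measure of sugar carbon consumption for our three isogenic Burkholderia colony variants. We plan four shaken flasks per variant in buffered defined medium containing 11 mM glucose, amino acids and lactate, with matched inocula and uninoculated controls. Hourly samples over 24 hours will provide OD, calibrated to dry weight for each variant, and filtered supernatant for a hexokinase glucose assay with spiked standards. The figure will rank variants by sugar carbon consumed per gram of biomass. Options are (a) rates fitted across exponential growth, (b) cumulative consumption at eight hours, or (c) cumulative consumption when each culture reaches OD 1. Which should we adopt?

The figure calls for carbon consumed per gram of biomass, which is a different quantity from a rate. Option (a) would partly rank the variants by how fast they grow, and a single fit could conceal shifts among lactate, amino acids and glucose. Option (b) could compare a growing culture with one already in stationary phase. Option (c) compares similar amounts of growth, and the separate dry-weight calibrations handle differences in light scattering among colony types.

All three options nevertheless equate glucose disappearance with sugar carbon consumption. That works for organisms that import glucose directly and leave little of it outside in another form. Many Burkholderia also oxidise glucose in the periplasm to gluconate and 2-ketogluconate, which can accumulate in the medium and be taken up later. The hexokinase assay would count that glucose as consumed although all six carbons remain in the supernatant. Shaken flasks favour this oxidation, and lactate and amino acids could support growth while the acids accumulate. Isogenic colony variants can differ in metabolic regulation, so the error need not cancel and could reverse the ranking.

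The existing controls would not reveal this. Spiked standards establish that glucose is measured accurately, uninoculated flasks cover evaporation and abiotic loss, and the buffer could hide the acidification that might otherwise give warning. Fortunately, the filtered supernatants already planned contain what is needed, so no additional cultures are required.

Adopt (c), but measure gluconate and 2-ketogluconate, using a chromatographic method that resolves them, in the starting samples and those bracketing OD 1. Calculate sugar carbon consumed as the glucose carbon lost minus the carbon accumulated in these two acids, interpolate to OD 1, and divide by the dry weight gained. If the acids are negligible in all three variants, the glucose values can stand alone. Otherwise, rank the variants on the corrected values.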